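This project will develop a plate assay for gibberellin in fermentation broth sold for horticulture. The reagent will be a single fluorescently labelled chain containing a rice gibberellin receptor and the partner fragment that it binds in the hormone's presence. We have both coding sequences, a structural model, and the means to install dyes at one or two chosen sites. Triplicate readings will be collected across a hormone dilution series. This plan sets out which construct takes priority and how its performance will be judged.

The primary construct will carry one N-terminal ATTO520, about eight flexible residues, the domain richer in tryptophan, about fifteen flexible residues, the partner and a C-terminal purification tag. We will check tryptophan accessibility in the model, because quenching requires close contact. The reverse order will serve as a comparator, since this preference rests on a single unrelated pair.

No linker dye will be included. Although useful in some antibody sensors, it can lower the response by adding quenching that binding fails to release.

At matched sensor concentrations, we will measure fluorescence without hormone (F0), at saturation (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden), alongside solvent controls. Constructs will be ranked by Fsat/F0. Ranking by the ceiling, Fden/F0, would reward permanent quenching.

A ceiling near one will prompt a change of dye or position. A high ceiling with a low released fraction, (Fsat − F0)/(Fden − F0), will prompt work on release. Saturable binding will be confirmed with a four-parameter logistic fit before any broth is tested.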